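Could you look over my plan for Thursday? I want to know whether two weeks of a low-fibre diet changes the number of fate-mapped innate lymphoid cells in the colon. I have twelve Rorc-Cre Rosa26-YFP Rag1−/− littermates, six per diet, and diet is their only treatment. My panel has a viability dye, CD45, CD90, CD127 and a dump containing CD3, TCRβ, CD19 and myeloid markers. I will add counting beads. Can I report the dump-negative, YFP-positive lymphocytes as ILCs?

Most people would start by gating lineage-negative, YFP-positive lymphocytes and counting them as ILCs, and in your mice that is correct.

That gate becomes unreliable in animals that have T cells. Their αβ T cells carry the Rorc fate label, and some lose enough surface CD3 and TCRβ to pass as lineage-negative. They can account for around half of the gate or considerably more, so those experiments need CD5 exclusion, ideally on a separate channel. Your animals are Rag1-deficient and have received no cells. They cannot rearrange antigen receptor genes and have no mature T cells to leak through. You therefore need neither a CD5 antibody nor a correction.

I would run the experiment as follows.

1. Process the same anatomical length of colon from every mouse, alternating between diet groups. Keep digestion conditions identical, because differences in recovery can look like differences in abundance.
2. Stain with your existing panel. Bring single-colour compensation controls and cells from a YFP-negative animal to establish reporter background.
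3. Add a known number of beads to each tube, and record what fraction of the colon preparation that tube contains.
4. Select live, single, CD45-positive lymphocytes, followed by dump-negative, YFP-positive events. Use CD90 and CD127 to describe the population.
5. Calculate cells per tube as gated events divided by bead events, multiplied by beads added. Divide by the fraction of the preparation stained to obtain cells recovered per colon.
6. Compare the diets using both absolute numbers and percentages of CD45-positive cells, since a change in other leukocytes can move the percentage alone. Show individual mice and account for shared cages.

Report the result as Rorc fate-mapped ILCs. YFP records past as well as present expression, so add intracellular RORγt staining only if you want to make a claim specifically about current ILC3s.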